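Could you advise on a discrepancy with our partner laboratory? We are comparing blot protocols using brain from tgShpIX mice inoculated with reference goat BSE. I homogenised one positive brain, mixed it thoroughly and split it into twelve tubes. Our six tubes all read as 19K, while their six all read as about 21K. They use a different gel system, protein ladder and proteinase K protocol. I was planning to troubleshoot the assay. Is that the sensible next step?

Yes, troubleshoot the assay. Goat BSE really can give 19K in one mouse and 21K in another, so disagreement between animals or lines would call for individual typing and a comparison of transmission across hosts. All your tubes came from one well-mixed brain, however, which rules out differences between recipients. Check the tube labels, then exchange digested samples and run both sets on one gel beside shared 19K and 21K controls. If the gap disappears, look at the gels and ladder calibration. If it remains, compare sample preparation and digestion conditions.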